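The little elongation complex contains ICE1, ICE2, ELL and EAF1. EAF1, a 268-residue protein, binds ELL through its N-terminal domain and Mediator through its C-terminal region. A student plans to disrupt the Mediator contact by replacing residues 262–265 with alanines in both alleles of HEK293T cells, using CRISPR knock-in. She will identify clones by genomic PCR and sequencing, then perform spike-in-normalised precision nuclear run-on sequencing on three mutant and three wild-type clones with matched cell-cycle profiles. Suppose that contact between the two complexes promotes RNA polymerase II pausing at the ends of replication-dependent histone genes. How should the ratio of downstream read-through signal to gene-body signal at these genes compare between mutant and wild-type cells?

Attributing an effect to the Mediator contact requires that the little elongation complex still assemble. The four substitutions lie at EAF1's extreme C terminus, well away in sequence from the N-terminal domain that binds ELL. They would have to destabilise the protein or disturb that separate domain, and both are unlikely. Co-immunoprecipitation can confirm that ELL and ICE1 remain bound while Mediator is lost.

Routine knock-in genotyping also assumes a diploid genome, whereas HEK293T cells are aneuploid and may carry additional EAF1 copies. An unedited copy could weaken the phenotype, but it would contribute roughly a quarter to a third of the amplicon, so the planned sequencing should reveal it. Accepting only clones without wild-type sequence addresses this.

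Under the stated premise, losing the contact weakens pausing at histone gene ends and allows more polymerase to continue downstream. The ratio of read-through to gene-body signal should therefore be higher in mutant than in wild-type clones. Dividing by gene-body signal accounts for changes in overall transcription, provided that window excludes the 3′ peak, and matched cell-cycle profiles remove differences in S-phase fraction as an explanation.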